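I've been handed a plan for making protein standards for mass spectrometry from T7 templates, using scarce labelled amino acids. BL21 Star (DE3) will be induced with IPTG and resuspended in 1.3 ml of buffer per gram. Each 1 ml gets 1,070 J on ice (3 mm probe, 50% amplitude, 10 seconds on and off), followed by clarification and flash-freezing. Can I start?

Most people would ask where the T7 polymerase comes from, but inducing this strain supplies it.

I'm less comfortable with an intense step followed by a minimal finish. Intensifying one stage can reduce the final product unless the next stage changes to suit. Subtractive hybridization behaves this way: a very long first annealing leaves too few single strands, and the second stalls without added polyethylene glycol.

Here the intense stage is lysis, at double the optimal energy. As written, the plan would spend expensive label in weakened extract. Harsh lysis may release interfering material, though that explanation is untested.

Direct freezing is sound for BL21 Star at about 540 J/ml. At 1,070 J/ml the rule reverses, and a warm run-off incubation recovers activity, even with T7 templates. So I'll amend the plan before starting. My first choice is 540 J/ml, DTT to 3 mM, ten minutes at 12,000 × g and 4°C, then freezing. If the energy has to stay, I'll give the clarified supernatant an hour at 37°C and repeat the spin before freezing aliquots.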